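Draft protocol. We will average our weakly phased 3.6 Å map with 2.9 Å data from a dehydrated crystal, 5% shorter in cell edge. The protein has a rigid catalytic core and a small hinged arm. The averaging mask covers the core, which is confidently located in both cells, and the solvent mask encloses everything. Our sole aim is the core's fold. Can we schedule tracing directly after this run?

Comments. The schedule relies on merging density from differently treated specimens. If the treatment rearranges whatever is being merged, the result is a smear. Domain motion is the probable reason that heavily shrunken partners can fail under a whole-molecule mask, where a closer cell should come first.

Your arm may well swing. But it lies outside the averaged region, and you are asking nothing about it. The core matches itself wherever the arm goes, so keep the sharp partner and the schedule.

1. Index both data sets consistently, and supply amplitudes and sigmas for the dehydrated crystal.
2. Average within the core mask, refining the operator from the known placements.
3. Trace the core in the resulting map.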